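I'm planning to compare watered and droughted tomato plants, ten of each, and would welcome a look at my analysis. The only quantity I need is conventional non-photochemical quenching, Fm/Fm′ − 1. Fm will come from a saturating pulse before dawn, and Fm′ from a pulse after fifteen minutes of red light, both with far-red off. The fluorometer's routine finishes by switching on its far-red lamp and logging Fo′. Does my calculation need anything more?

Your calculation is fine as planned. Trouble arises when a built-in far-red lamp boosts the measuring beam during a reading you use. That makes Fo′ too large relative to Fo, and understates quenching in open centres.

You need only the closed-centre value, and both of its inputs are recorded with far-red off. The final Fo′ never enters your formula, so any inflation there cannot affect your comparison. Keep leaf position and measuring settings fixed between pulses, and compare the treatments using Fm/Fm′ − 1 without a far-red adjustment.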